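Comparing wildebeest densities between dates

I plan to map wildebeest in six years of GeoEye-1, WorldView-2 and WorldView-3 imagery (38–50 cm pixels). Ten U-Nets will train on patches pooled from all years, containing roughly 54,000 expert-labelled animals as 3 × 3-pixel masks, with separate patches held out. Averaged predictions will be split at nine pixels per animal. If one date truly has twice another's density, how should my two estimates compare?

The detail that stands out is the fixed nine pixels per animal when pixel size varies. A 38 cm pixel covers about 0.14 m² and a 50 cm pixel covers 0.25 m², so the same wildebeest occupies roughly 1.7 times as many pixels in the finest imagery. If you were measuring silhouettes and dividing by nine, that could mimic or cancel much of a twofold change.

However, your networks are trained to reproduce the labels, and every label is 3 × 3 pixels regardless of sensor. With all years represented in training, they should learn to draw about nine pixels for each animal at every resolution. The divisor therefore matches the output, and the 1.7-fold difference in silhouette area does not carry through to the count.

Smaller effects remain. Animals may be missed a little more often in coarser images, and masks can overlap in very tight groups, slightly lowering the count. Each mask is only about 1.1–1.5 m across, though, so most neighbouring animals will contribute separate areas even when their masks touch. A detection rate shared by both dates cancels in the ratio, and your held-out patches will show how closely the rates agree.

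Expressed per unit of ground area, your estimate for the denser date should be about twice that for the other, with modest departures from exactly two due to ordinary detection error.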